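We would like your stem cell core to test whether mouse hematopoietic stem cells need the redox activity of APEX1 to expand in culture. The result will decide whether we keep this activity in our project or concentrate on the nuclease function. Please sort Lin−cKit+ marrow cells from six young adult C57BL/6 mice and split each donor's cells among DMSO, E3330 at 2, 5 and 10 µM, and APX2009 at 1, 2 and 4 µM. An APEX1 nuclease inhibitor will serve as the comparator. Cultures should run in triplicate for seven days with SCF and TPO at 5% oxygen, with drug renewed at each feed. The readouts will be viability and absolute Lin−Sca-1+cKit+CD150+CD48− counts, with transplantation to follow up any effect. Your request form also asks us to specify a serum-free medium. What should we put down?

A negative result could remove the redox activity from your project, so I need a medium in which no effect would mean something. My routine choice for marrow progenitors would be a commercial serum-free expansion medium, but those generally contain a great deal of albumin. At 1%, albumin is about 150 µM, against your top doses of 10 µM E3330 and 4 µM APX2009.

Both compounds are lipophilic quinones, and E3330 also carries a carboxylic acid, which makes albumin binding especially plausible. Your doses are modest already, so the free concentration could fall below what inhibits APEX1. Many of these media also contain 2-mercaptoethanol or another thiol, which could react with the quinones or help keep APEX1's transcription factor targets reduced. Either effect could make the redox activity look dispensable.

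I do not think the existing safeguards would expose this. Renewing the drug replaces what decays, but each feed also brings fresh albumin. Agreement between the two inhibitors would offer little reassurance because they share their chemistry. The nuclease inhibitor could work normally, pushing you towards that function for the wrong reason, and transplantation would only follow an effect we had already seen.

Other concerns trouble me less. Splitting each donor across treatments controls for differences between mice, and absolute counts prevent a loss of other progenitors from looking like stem cell expansion. Low oxygen suits these cells and applies equally to every arm.

Albumin is also unnecessary here, since polyvinyl alcohol can replace it for mouse stem cells grown with SCF and TPO. Free drug exposure may then be higher, but your dose ranges and viability readout should reveal outright toxicity. I am confident this is the more interpretable culture, although I cannot say how much activity albumin would have hidden.

Please put down Ham's F-12 with 0.1% polyvinyl alcohol (87 to 90% hydrolysed), 1× insulin, transferrin, selenium and ethanolamine supplement, 10 mM HEPES, glutamine, penicillin and streptomycin, 10 ng/mL SCF and 100 ng/mL TPO. State that it must contain no albumin or added thiol reductant, and use carrier-free cytokines. Before dropping the redox activity on a negative result, I would confirm that the top doses suppress a redox-dependent response, such as NF-κB target induction, in these cells in this medium.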